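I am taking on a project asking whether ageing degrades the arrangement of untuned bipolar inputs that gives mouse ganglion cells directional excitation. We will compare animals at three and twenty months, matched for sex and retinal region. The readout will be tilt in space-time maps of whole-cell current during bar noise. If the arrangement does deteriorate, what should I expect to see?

My readout treats a varied population as one object. When members differ, pooling them can make a large contrast look negligible. This happens in cell culture when stressed cells that have stopped dividing stay in the "dividing" category: their good survival raises its average and disguises how much resting protects.

My mixed category is the set of overlapping terminals behind each bar response. If ageing erodes a timing gradient, I should see less tilt. If it erodes an orderly progression of field shapes, tilt could be the same at both ages, and I would call the circuit preserved when it wasn't. I have no basis for predicting which occurs.

The second possibility matters because, in models at least, size, orientation and surround differences deliver nearly as much selectivity without any kinetic difference or distinctive postsynaptic pattern. I will reorganise the project around glutamate imaging of separate inputs. With 20 µm bars at several orientations, I can take kinetics from each field's centre, width from its peak profile and surround from its flanks. The age comparison will use the slope of each property along the preferred axis.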